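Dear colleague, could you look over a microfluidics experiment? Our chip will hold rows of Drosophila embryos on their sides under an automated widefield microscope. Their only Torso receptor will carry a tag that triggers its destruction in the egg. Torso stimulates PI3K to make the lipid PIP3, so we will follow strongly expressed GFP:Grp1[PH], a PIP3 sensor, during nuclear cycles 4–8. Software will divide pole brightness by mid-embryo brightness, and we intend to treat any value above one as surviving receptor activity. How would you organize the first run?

Spend the first run finding out what an embryo without Torso scores. In early Drosophila embryos from torso mutant mothers, this strongly expressed sensor is still enriched at both poles. Persistence after tag-driven destruction isn't established, but if it carries over, your software will report surviving activity even when destruction is complete.

1. Load a few embryos each from true wild-type mothers, torso mutant mothers and your tagged stock. Give them the same sensor insertion and copy number.
2. Image them before cycle 9 with identical illumination, exposure and analysis regions. Look at the pictures as well as the scores. Wild-type embryos are bright at the anterior and around a dim posterior gap. Mutants lose that arrangement while keeping polar signal, a distinction that one average can conceal.
3. If the mutants show no polar enrichment on your chip and wild type does, keep the side-view assay and proceed.
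4. If the mutants remain enriched, abandon the cutoff of one. Add a membrane marker in a second color to the mutants, and compare them with and without reduced PI3K. Do likewise for the tagged stock before interpreting its leftover signal.
5. Measure sensor and marker in the same regions. If lowering PI3K reduces the sensor relative to the marker, that suggests real PIP3, which in the mutants cannot be credited to Torso. If the marker has the same polar enrichment as the sensor, have the software divide by it. If neither happens, try a more weakly expressed sensor or a different one, and repeat the mutant comparison.
6. Confirm loss of signaling independently. Fix sibling embryos at cycles 13–14 and stain for activated ERK beside wild-type controls. This separate downstream readout disappears from fly embryo poles after Torso knockdown, and it will tell you whether signaling is gone by that later stage.

Fill the whole chip once your score separates wild type from torso mutants. Until then, judge the tagged stock by the ERK stain.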